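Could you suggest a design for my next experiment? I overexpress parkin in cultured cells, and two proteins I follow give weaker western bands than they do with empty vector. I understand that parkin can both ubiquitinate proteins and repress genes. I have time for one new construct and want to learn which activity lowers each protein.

A quick answer from a catalytic-cysteine mutant could label repression as degradation, because that mutation can disable both activities. Spend your construct on intact parkin carrying an N-terminal nuclear export signal. Compare it with empty vector and equally expressed wild type, verify nuclear depletion, and measure each target's protein and mRNA. Recovery of both after export supports repression. If the mRNA recovers while the protein stays low, parkin probably degrades that target as well, which half-life measurements should confirm. This approach is lightly tested and fails when degradation is nuclear.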